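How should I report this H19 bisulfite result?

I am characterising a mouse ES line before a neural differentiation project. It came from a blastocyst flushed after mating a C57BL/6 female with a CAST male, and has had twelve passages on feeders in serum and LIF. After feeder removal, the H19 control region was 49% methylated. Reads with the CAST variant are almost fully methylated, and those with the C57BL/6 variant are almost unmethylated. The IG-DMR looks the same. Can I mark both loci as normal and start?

A hasty report might call 49% a loss of half the imprint and condemn a good line. Your reading is right, and both loci are normal.

That figure would be worrying in androgenetic haploid cells, whose single, paternal copy should be highly methylated. Such lines gradually lose these marks in serum even with Src and GSK3 inhibitors, which is why they are moved to serum-free N2B27 after one or two passages while the inhibitors and LIF continue.

Your line came from a mating and contains both parental genomes. A methylated paternal copy and an unmethylated maternal copy average about 50%, and your strain variants confirm that arrangement directly.

Confirm that bisulfite conversion was near complete and that both alleles have adequate coverage. Then report methylation separately for each allele, together with the passage number. Freeze stocks, keep your current medium and begin differentiation. Repeat the assay if you subclone or culture the cells much longer, as imprints can drift in any ES line.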